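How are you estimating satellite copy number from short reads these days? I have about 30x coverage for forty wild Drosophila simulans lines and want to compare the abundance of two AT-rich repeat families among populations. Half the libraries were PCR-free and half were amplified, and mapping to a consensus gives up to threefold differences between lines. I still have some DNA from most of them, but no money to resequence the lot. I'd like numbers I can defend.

I'd count repeat k-mers in the raw reads and base the comparison on the PCR-free libraries, since amplification bias alone could give you threefold differences.

1. Trim reads to equal length and remove microbial and mitochondrial sequence.
2. Use k-Seek for simple satellites, or Jellyfish counts of family-specific k-mers covering the variants of longer monomers.
3. Normalise to single-copy autosomal depth at matching GC content. This is unreliable if the repeats are more AT-rich than any reference windows.
4. Analyse amplified libraries separately, accounting for sex and batch. If population coincides with library type, statistics cannot separate them.
5. Check ten or twelve lines spanning both preparations by slot blot, with a dilution series and loading control.

If the amplified estimates disagree with the blots, blot all the remaining DNAs and use those values.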